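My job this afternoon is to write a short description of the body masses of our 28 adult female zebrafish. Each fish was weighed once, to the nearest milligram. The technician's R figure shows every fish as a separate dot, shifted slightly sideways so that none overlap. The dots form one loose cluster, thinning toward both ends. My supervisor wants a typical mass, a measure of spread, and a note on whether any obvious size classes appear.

Can I take this picture at face value? I would hesitate over a single bulge in a default `vioplot`, because its smoothing can erase the valley between neighbouring groups even in a huge sample. Here, though, each fish is a dot at its measured mass. Nothing has been smoothed, and the sideways shifts leave the masses unchanged. With fewer than 50 observations, this is already the appropriate display.

I will therefore keep the figure and do the usual summary. I will confirm that there are 28 records in the right units, calculate the median, quartiles and range, and state in the caption that each point represents one animal. There is no reason to add density curves or investigate bandwidths.

After the numbers, I will write, "Individual masses formed one loose cluster, with no obvious separate size classes among the 28 fish." A sample this small could miss overlapping groups, so I will make no claim that the fish represent one uniform population. That description answers what my supervisor asked.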